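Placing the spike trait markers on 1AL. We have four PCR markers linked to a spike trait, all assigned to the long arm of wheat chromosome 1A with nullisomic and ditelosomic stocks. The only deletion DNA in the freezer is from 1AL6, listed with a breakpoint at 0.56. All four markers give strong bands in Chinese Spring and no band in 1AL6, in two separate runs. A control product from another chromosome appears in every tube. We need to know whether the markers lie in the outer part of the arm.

Most people would begin by reading the missing bands as evidence that the markers lie beyond the breakpoint, and here that reading is right.

The difficulty with 1AL6 arises when a marker amplifies. The line retains some sequences from the distal 0.61–1.00 bin, despite its shortened chromosome, so a band cannot establish a proximal position. Retained DNA can supply an unexpected band, but it cannot remove one. All four of these markers are absent, so proceed as usual.

1. Check the arm assignment. A blank only locates a marker along 1AL if the marker belongs to that arm, especially as this line also has a deletion on 2BS. The nullisomic and ditelosomic results have settled this.
2. Check the positive controls. Chinese Spring shows that the primers work, and the control product shows that each 1AL6 reaction could amplify. Together they exclude ordinary PCR failure.
3. Check that the runs agree. A single dropout could imitate a deletion, but these blanks have repeated.
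4. Record all four as "distal 1AL, absent from 1AL6". Markers lost from this line are, as far as is known, also lost from 1AL3, which breaks at 0.61. The evidence for that is limited, and anyone who later needs a formal bin can confirm it on 1AL3.
5. Leave their order and spacing open. The sequences missing from 1AL6 should not be treated as one contiguous sub-bin, so a shared blank does not show that the markers are close neighbors.
6. Carry all four forward into linkage mapping, which will supply the order that a deletion score cannot give.

The present data answer the question. The markers can be treated as distal, and the work need not wait for more seed.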